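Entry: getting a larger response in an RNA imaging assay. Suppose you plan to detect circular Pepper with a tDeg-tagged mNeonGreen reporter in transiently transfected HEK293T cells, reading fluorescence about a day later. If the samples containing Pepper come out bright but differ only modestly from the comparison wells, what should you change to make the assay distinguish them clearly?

**Look first at the reporter's promoter.** In this system, EFS-driven (mNeonGreen)4-tDeg is bright without Pepper and activates only about twofold. The degron does not guarantee darkness at high expression. Lowering the exposure or detector gain dims both samples and leaves their ratio unimproved.

**Replace EFS with UbC.** This gives a nearly dark background and roughly tenfold activation. The weaker miniCMV promoter also stays nearly dark, but gives less contrast.

**When EFS cannot be replaced,** compare it with a UbC version by flow cytometry at 24 h, with and without Pepper, alongside untransfected cells. Less reporter DNA is then the first thing to try, although its benefit is unproven.

**When the UbC version also glows,** verify the degron sequence and test degradation using an untagged reporter and the proteasome inhibitor MG132.

**For the usual case,** insert UbC in place of miniCMV in Addgene #129402 using MluI/HindIII. Repeat the transfection with this reporter in triplicate, include no-Pepper wells, and report mean fluorescence with Pepper divided by that without.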